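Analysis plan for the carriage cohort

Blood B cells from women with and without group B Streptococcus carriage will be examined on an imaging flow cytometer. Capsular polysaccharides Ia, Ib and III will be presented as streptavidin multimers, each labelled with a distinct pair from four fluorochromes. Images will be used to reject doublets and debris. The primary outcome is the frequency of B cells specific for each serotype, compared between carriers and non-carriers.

Samples will be eligible for analysis only if treated with 10 µg/mL unlabelled anti-Siglec-9 ahead of multimer staining. Our working conditions, which are not yet optimised, will be 15–20 minutes on ice with no wash, followed by 30 minutes with probes titrated around 2.5 µg/mL.

This requirement addresses apparent Siglec binding to the α2,3-linked sialic acid on all three capsules. An affected B cell has real polysaccharide on its surface, so image review, lineage exclusion, a streptavidin decoy and two-colour coincidence would each accept it.

The numerator will comprise live, single B cells positive in both assigned channels and negative in the remaining probe channels. The denominator will be all live, single B cells. Multi-serotype events will form a separate outcome, and an unassigned pair will define the detection limit.

As the evidence for blocking is slight, aliquots from both groups will also be run unblocked. We will consider the block satisfactory if it lowers multi-serotype events and retains single-serotype events. No fixed correction will be applied to unblocked data.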